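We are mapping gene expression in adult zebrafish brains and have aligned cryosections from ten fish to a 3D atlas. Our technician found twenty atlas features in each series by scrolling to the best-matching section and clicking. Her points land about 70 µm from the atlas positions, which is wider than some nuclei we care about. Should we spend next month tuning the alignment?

Your technician chooses each section and point by eye, so much of that distance could be hers, even if she repeats herself perfectly. Before tuning, make a realistically tilted, warped section series from the atlas, saving its true mapping G. Let her annotate it blind while your current pipeline estimates T. Using atlas feature a, true section position s and click h, report her error |G(h) − a|, the algorithm's optimistic simulated error |T(s) − G(s)| and their combination |T(h) − a|. If hers approaches 70 µm, your present test probably cannot detect improvements. If it is far smaller, inspect the real overlays.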